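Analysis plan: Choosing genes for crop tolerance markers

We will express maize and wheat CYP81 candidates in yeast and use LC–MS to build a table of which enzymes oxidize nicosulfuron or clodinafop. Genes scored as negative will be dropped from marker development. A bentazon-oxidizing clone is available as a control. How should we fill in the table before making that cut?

Each reading reflects both the enzyme and the assay format. Active enzymes can yield nicosulfuron product in microsomes but none in culture medium, and clodinafop can behave oppositely, so one format could eliminate useful genes.

We will start nicosulfuron in microsomes with NADPH. Only a same-herbicide positive control with clean negative controls will validate a format, so bentazon will not count. Unvalidated microsomal blanks will proceed to 24-hour culture feeding against empty vector, even with confirmed expression.

We will retain genes positive in either format, and drop one only after a validated negative, or after both formats and checks of substrate stability and cell extracts reveal nothing.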